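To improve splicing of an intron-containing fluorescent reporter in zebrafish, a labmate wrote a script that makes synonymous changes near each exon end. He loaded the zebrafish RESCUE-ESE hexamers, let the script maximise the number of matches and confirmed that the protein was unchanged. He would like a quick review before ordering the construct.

Test the hexamer list before optimising towards it. Compare its base composition with verified enhancers, which are often A-rich. Then rank-correlate each amino acid's enrichment in the hexamers with its frequency-versus-distance slope in natural fish exons, expecting a negative value.

The zebrafish list is largely C-rich and favours amino acids avoided near boundaries, although fish boundaries look mammalian. His script may therefore be removing useful motifs. He should redesign with the human and the shared human–zebrafish hexamers, checked likewise, and confirm splicing by RT-PCR, since neither set is proven in fish.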